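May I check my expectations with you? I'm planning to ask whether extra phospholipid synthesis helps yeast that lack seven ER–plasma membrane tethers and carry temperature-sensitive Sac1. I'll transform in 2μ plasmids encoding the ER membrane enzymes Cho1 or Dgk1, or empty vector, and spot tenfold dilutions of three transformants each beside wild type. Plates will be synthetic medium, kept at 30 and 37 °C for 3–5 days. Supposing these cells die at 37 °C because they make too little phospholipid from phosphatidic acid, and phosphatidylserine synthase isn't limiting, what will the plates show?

A 2μ plasmid raises enzyme dosage, which only helps where that step limits supply. Dgk1 converts diacylglycerol to phosphatidic acid, feeding CDP-diacylglycerol synthesis, whereas Cho1 draws on that pool and, by your assumption, already has spare capacity. Could extra membrane protein simply expand the ER and restore contacts by chance? That seems unlikely, since more ER supplies no tethers to hold it at the plasma membrane, and Cho1 gives you a rough comparison for that effect anyway.

So at 30 °C, everything should grow, with the mutants probably trailing wild type. At 37 °C, I'd expect Dgk1 to restore growth, perhaps partially, while Cho1 and empty vector show little or none.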